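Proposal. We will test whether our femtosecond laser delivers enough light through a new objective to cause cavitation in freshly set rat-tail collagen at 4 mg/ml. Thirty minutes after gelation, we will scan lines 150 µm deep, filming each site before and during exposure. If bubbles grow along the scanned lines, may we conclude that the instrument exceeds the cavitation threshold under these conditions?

Review. Air trapped during casting could be mistaken for cavitation, but the frames taken before exposure rule that out.

I did pause over the use of bubbles as evidence in so young a material. A newly formed network can close again when the gas escapes, probably because it is still too weak to keep the shape. Fresh collagen does this, so anyone counting bubbles as finished channels would overestimate their success.

These tracks may well close too. However, closure only misleads when the claim concerns a lasting lumen, and yours concerns whether a bubble forms at all. That event is on film before any collapse, and nothing the gel does afterwards can undo it.

Run the test as written, recording power and scan speed. New bubbles that follow the scan would show that you exceed the threshold in this gel at this depth.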